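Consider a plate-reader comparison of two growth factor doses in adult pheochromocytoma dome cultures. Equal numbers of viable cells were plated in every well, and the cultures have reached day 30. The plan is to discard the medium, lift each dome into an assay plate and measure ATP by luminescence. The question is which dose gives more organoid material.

Each well's signal arises from cells with different fates. Some can emigrate and form outside organoids (O) from about day 14. Others form inside organoid-like structures (I), or a web that contracts into a dense cluster (C). Ignoring scattered cells, a lifted dome gives I + C, whereas you want O + I. It therefore omits organoids and includes the cluster. Scan the whole well, collect the medium and floor rinse, then dissolve the dome and set the cluster aside. Assay O and I separately and add them. This pattern has limited support, so verify it in your scans.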